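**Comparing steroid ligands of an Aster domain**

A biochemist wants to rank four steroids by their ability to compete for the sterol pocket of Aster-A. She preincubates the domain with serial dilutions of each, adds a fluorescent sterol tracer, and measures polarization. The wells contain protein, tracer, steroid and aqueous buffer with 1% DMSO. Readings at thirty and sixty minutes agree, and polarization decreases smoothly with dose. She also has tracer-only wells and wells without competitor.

Fit the stable readings to ordinary competition curves and rank the steroids by their midpoints. The preincubation requires no special treatment.

Mixing order becomes a concern when steroid-loaded Aster is added to liposomes. Membranes probably draw the steroid away, so that an initial standstill gives way to rapid transfer and early rates overstate inhibition. These wells contain no membranes to act as a sink. The agreement between the two readings also indicates that competition has settled.

The analysis proceeds in six steps.

1. Subtract the appropriate blank from the parallel and perpendicular intensities. Check that the steroids do not appreciably alter total fluorescence, since optical interference or precipitation can distort the curves.
2. Calculate anisotropy as r = (I∥ − G × I⊥)/(I∥ + 2G × I⊥), where G is the instrument's correction factor. Use the same reading time throughout.
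3. Calculate fractional displacement as (r₀ − r)/(r₀ − r_free). Here r₀ comes from protein and tracer without competitor, and r_free comes from tracer alone. This assumes that bound and free tracer are similarly bright, and an intensity correction is needed if they are not.
4. Plot displacement against the logarithm of steroid concentration and fit a four-parameter logistic curve. Confirm that the doses define both plateaus.
5. Report each IC50 with its uncertainty from independent repeats. If solubility prevents a steroid from reaching half displacement, give a lower bound.
6. Compare values obtained at identical protein, tracer and solvent concentrations. The lowest IC50 identifies the strongest competitor, although it is not itself a dissociation constant.

This ranking answers the biochemist's question about binding. How much each steroid slows transport between membranes requires a separate measurement, because even a tight binder may inhibit transfer only partly.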